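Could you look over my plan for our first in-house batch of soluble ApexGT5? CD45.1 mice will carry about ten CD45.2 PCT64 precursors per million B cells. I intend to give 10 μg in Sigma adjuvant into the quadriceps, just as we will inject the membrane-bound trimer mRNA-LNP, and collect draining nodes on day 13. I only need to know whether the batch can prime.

Make intraperitoneal injection your main test. At this precursor frequency, ApexGT5 in Sigma adjuvant barely primes through muscle, so a good batch could look dead. The same dose does prime intraperitoneally.

Dilute 10 μg in 100 μL of PBS, mix 1:1 with the adjuvant for at least 25 minutes, and inject the full 200 μL. On day 13, measure CD45.2 germinal center cells in the spleen and apex-specific serum IgG against adjuvant-only mice. Keep the quadriceps protein group as a route control, and judge the batch on the intraperitoneal group.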